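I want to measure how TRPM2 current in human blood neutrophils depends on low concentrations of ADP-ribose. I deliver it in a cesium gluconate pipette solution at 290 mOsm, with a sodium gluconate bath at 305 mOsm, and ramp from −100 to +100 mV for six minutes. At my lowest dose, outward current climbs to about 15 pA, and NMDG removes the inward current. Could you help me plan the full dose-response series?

Add an anion channel blocker before running the series. Dialysis itself activates LRRC8A-dependent anion current over the same minutes in which ADP-ribose enters, despite your extra 15 mOsm. Gluconate passes through that channel, so your weakest responses could be inflated the most. The NMDG result says nothing about what carries the outward current.

1. Put 100 µM NPPB in every bath, from before break-in. Perforated patch would avoid the anion current but cannot deliver ADP-ribose.
2. Confirm that NPPB spares TRPM2, for example on a large inward response to saturating ADP-ribose. If it interferes, test 10–20 µM DCPIB.
3. Hold pipette ionic strength near 150 mM at every dose, since lowering it enlarges the anion current.
4. Suppress proton current with 100 µM free Zn²⁺, checking that TRPM2 tolerates it. Raise total zinc and calcium to offset gluconate binding.
5. Follow pilot cells without ADP-ribose for six minutes, then exchange bath gluconate for chloride, matching free divalents and correcting junction potentials. If outward current rises, block is incomplete.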